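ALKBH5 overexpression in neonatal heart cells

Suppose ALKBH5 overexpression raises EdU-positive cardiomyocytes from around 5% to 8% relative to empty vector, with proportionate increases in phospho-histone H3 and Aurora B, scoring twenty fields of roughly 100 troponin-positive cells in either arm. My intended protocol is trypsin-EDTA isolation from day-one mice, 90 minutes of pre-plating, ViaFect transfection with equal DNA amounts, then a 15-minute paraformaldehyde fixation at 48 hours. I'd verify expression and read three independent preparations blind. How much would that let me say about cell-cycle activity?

With about 2,000 cardiomyocytes per arm, you would be comparing roughly 100 EdU-positive cells with 160, a gap well beyond counting noise. Your replicates are the three preparations, so analyse them as pairs and show that each moves in the same direction.

Transfection kills some cells, so could selective loss produce that rise? To turn 5% into 8% without any extra cycling, ALKBH5 would have to remove roughly 40% of the EdU-negative cardiomyocytes while sparing the positive ones. Both arms receive the same reagent and DNA amount, so they share ordinary transfection toxicity, and both have about 100 cells per field. Loss on that scale would have visibly thinned the ALKBH5 cultures, so it is not a credible explanation.

Scoring troponin-positive cells excludes fibroblasts left after pre-plating, and the matching increases in phospho-histone H3 and Aurora B indicate that the effect extends beyond DNA synthesis into G2 and mitosis.

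With expression verified and a consistent result across preparations, you could say that ALKBH5 overexpression increases cell-cycle activity in cultured neonatal mouse cardiomyocytes at 48 hours. EdU labelling rises by about three percentage points, or 1.6-fold, with corresponding increases in mitotic markers.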